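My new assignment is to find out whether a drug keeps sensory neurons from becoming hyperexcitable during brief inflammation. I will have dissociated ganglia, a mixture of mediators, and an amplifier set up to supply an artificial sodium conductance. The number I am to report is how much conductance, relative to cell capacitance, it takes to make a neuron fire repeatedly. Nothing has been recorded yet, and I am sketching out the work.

I need a sizeable shift before I can see it blocked. Small nociceptors are already close to firing repetitively, so I will choose transiently firing cells over 30 µm, where mediators should cut the requirement by about half. Support for this is thin, and I will check it with vehicle first.

Before and during exposure, I will find the least conductance giving more than three spikes at the current rheobase. A cell needing none stays in as zero. I will subtract rather than take log ratios, then compare the drops between treatments, allowing for starting values.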